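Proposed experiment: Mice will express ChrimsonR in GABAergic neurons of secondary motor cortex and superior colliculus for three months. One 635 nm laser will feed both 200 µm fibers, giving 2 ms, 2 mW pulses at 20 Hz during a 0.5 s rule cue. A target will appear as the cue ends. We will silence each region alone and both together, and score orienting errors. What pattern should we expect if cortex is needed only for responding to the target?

Comments: On paper, cortical light during the cue should then be harmless. But the design applies one drive to two different circuits and assumes that both stop being affected together. Suppression produced through inhibitory cells can persist well beyond what channel and synaptic decay predict, and the drive that one circuit requires may be excessive for another. The cause is unknown, so the rates must be found empirically.

Here the cortex may remain inhibited when the target appears. Errors could rise with cortical light even under your hypothesis, falsely suggesting that cortex reads the rule.

With this ChrimsonR method, about 10 Hz can fully silence motor cortex and faster trains can spill forward, whereas the colliculus needs about 20 Hz. These are starting values from limited data.

1. Calibrate each region with an optrode in awake mice at three months, testing 5, 10, 20 and 40 Hz.
2. Find each region's lowest rate for nearly complete suppression, and check that recovery is brief relative to the target period.
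3. With the shared laser, use the lower rate and report the other region, probably the colliculus, as partly silenced.
4. Compare joint silencing only with single-region trials at those same settings.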